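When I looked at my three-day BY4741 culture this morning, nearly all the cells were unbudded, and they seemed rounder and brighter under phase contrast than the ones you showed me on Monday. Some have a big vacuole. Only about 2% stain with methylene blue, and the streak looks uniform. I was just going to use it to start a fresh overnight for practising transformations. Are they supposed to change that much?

Yes, that's how a healthy three-day culture looks. Once glucose runs out, cells slow down and mostly stop unbudded. They thicken their walls and store carbohydrate, looking rounder and brighter, and their vacuoles fuse and enlarge. Monday's cells were probably still growing. With only 2% staining and a uniform streak, yours are fine to use.

1. Inoculate 5 mL of YPD with about 10 µL of the culture, or a colony from your streak, and shake overnight at 30°C.
2. In the morning, dilute to an OD600 of about 0.2 in 50 mL of warm YPD, enough for roughly ten transformations.
3. Harvest at 0.8 to 1.0, usually four to five hours later, because cells transform best after at least two divisions.

Have another look just before harvesting, and you should see plenty of buds again.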